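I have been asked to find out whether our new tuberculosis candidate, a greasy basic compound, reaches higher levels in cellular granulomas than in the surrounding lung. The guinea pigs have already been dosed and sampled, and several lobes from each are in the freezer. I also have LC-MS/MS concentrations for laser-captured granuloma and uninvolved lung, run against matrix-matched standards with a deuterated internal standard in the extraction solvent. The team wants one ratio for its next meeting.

I can't divide these yet. Microdissection may miss more drug in one tissue than the other, even reversing their ranking. My standards skipped sectioning and capture, so they wouldn't show it. I'll homogenize closely trimmed granulomas and uninvolved lung from the same animals' spare lobes. For each tissue, I'll calculate f as the geometric mean of the per-animal microdissected-to-homogenate concentration ratios. Then I'll multiply the raw granuloma-to-lung ratio by f(lung) / f(granuloma), carrying both uncertainties forward. Until then, I can say only that drug reaches both regions.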